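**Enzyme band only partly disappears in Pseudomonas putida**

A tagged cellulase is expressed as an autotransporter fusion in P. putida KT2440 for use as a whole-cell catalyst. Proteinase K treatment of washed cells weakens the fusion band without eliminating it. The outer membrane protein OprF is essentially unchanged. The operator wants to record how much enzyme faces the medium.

**Possible causes:** Some enzyme may be exposed, or the fusion may have made the envelope permeable to protease. OprF alone cannot settle this. Its E. coli counterpart, OmpA, can survive almost intact when nearly half of a soluble periplasmic protein is digested. Evidence for this is limited to a few E. coli constructs, so check your own strain.

**Test:** Choose a soluble periplasmic protein and verify that proteinase K digests it in lysed cells. Measure it alongside the cellulase in mock and digested portions of each induced culture. Express both as fractions of mock, S for the marker and F for the fusion.

**Interpretation:** If F and S agree within replicate variation, record "exposure not demonstrated." If F is clearly smaller, 1 − F/S gives an unvalidated approximation, assuming both proteins are equally vulnerable inside cells.

**Remedy:** When S is low, withhold the percentage and reduce induction or digest for 60 minutes on ice. Confirm the location by staining unpermeabilized cells against surface and periplasmic controls, remembering that a buried tag may not stain.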